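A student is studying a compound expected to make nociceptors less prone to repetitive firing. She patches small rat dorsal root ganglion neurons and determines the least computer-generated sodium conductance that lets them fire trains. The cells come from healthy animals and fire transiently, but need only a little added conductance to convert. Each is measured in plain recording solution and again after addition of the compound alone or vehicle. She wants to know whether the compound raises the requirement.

**1. What should she do first?**

She should check the direction of the expected change. Her compound should raise the threshold, and cells that start low have ample room to rise. She can go ahead with small neurons, which suit her interest in nociceptors.

**2. When would those cells be a poor choice?**

They would be poor for testing whether a drug prevents the fall caused by acute inflammatory mediators. Small neurons already sit near their tipping point and fall only slightly, whereas medium–large neurons lose roughly half their threshold. She applies no mediators and needs no fall, so that limitation does not arise.

**3. How should she measure the effect?**

She should hold temperature and virtual kinetics constant and start each measurement at −65 mV. She raises the conductance, finding rheobase again at each level, until a two-second rheobasic step evokes more than three spikes, then divides by capacitance. Finally, she compares the within-cell increases between compound and vehicle, accounting for baseline.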